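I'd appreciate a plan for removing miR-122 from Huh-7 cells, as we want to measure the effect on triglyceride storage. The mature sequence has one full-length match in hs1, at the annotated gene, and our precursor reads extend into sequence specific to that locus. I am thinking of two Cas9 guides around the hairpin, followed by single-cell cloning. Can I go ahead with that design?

Yes, delete the annotated gene. The time to worry is when a microRNA has other possible origins. For example, miR-1275 and miR-4466 are assigned to chromosome 6 but also match transcribed ribosomal repeats that older references mostly leave out. Even there, production from the repeats is unproven, and the ordinary deletion erases miR-1275's RT-qPCR signal in MCF-7. Labs' findings on those two are mixed, so anyone editing them should check their own line.

Your single match comes from a complete assembly, and your precursor reads point to the same place. There is no other candidate to pursue.

Choose flanking guides with good specificity scores, deliver them with Cas9 and isolate clones. Keep at least two in which sequencing shows that every copy of the hairpin is gone. As for any microRNA knockout, confirm loss of the mature RNA by RT-qPCR, including parental cells, a spike-in and a target-free blank. Once miR-122 is clearly present in the parent and absent from the clones, measure triglycerides under matched culture conditions.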